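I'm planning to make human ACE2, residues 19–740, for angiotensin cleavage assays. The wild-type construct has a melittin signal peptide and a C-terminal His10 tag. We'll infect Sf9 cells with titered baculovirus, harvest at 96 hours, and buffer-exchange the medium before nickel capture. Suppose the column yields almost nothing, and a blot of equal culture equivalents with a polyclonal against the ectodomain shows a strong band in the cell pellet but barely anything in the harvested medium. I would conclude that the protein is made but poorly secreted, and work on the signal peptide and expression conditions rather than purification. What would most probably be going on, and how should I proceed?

The reading depends on whether protein could have been secreted and then missed. Insect medium can strip nickel, and a terminal His tag can be clipped, but neither would empty a blot of harvested medium probed with an ectodomain polyclonal. Losses during buffer exchange come after that sample is taken. Dilution often makes secretion look poor, but loading equal culture equivalents removes that bias.

Proteolysis deserves more thought, because by 96 hours dying cells release proteases, including viral cathepsin if the backbone retains it. Cleavage in the basic stretch near the end of this construct could remove the tag, yet it should leave a large catalytic fragment that the polyclonal would detect. An almost blank lane would require extensive digestion of a folded domain, which is possible but less likely.

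The pellet band could also represent secreted protein stuck to cells or debris. However, the construct lacks the transmembrane helix, and there is no obvious reason for nearly all of it to bind. A simpler source is protein that never left. Very late baculovirus expression peaks as the secretory pathway deteriorates, so a large disulfide-bonded glycoprotein can accumulate misfolded or unprocessed. The strong band therefore need not represent recoverable enzyme.

Poor secretion is the most probable explanation, and working upstream of purification is reasonable. Since melittin usually functions well in Sf9 cells, folding and export capacity are likelier limits than the signal sequence. The first step should be a small comparison of harvests at 48, 72 and 96 hours, following both fractions by blot and the medium by ACE2 activity. A medium signal that rises and then falls would reveal degradation and favor earlier harvest. If it stays low throughout, proceed as planned with lower temperature, High Five cells or another signal peptide.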